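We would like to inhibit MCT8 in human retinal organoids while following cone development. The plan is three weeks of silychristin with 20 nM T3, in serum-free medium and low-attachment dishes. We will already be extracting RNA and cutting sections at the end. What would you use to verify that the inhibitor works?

Having RNA to hand invites you to infer hormone entry from a much later event, gene expression. Such inferences are fragile in chronically treated tissue, because many things besides entry set a transcript's abundance.

In brain organoids, silychristin with T3 can push hormone-responsive genes above T3 alone, as a deiodinase inhibitor also does. No one knows why. I can only suspect the same of retina, but insisting on a decrease might make you discard successful cultures.

Pilot a direct measurement. Compare vehicle, T3 alone, and T3 with either 100 µM silychristin or 30 µM iopanoic acid, alongside T3 wells without tissue. Assay medium 72 hours after a complete change. If retinal organoids consume measurable T3, a block should reduce that consumption without reducing viable tissue. Measure 3,3′-T2 and 3′-T1 too. If the brain pattern carries over, silychristin should preserve their balance and iopanoic acid should tilt it towards T2. Let those results tell you how to read the RNA.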